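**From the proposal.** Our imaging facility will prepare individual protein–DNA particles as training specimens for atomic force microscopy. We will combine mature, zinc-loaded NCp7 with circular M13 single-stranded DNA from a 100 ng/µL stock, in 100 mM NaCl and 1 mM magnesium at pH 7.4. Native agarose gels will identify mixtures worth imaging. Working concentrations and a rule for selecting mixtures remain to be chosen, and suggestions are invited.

**Reviewer's response.** Many readers will ask whether the zinc fingers are folded, but you are starting with zinc-loaded protein. I would look harder at selecting by migration when the product has a different shape from the starting material. A sprawling chain snags in a gel, whereas the same chain drawn into a bead may slip through more easily, even carrying cargo. Beads that stick to one another are slow again.

Here NCp7 makes the beads out of M13. Choosing the most convincing upward shift would send clumps to the microscope, and the mixtures you want would be discarded as unbound.

Select for a discrete band ahead of free DNA, which is how singly compacted circles run when they are dilute, magnesium is present and NCp7 is near saturation. Bring the DNA down to 1 ng/µL, about 3 µM nucleotides, and bracket 0.3–0.4 µM protein. Incubate for 30 minutes at 37 °C, then use a 25 cm, 1% gel in 0.5× TBE at 3 V/cm for 17–18 hours.

Reject mixtures with tails or bright wells. These reflect a separate, slower fusion of particles, promoted by high concentration, excess protein, low salt or magnesium, and linear strands. The right ratio alone will therefore not protect a reaction made near stock strength. If a mixture smears, remake it with both partners more dilute, and image a fresh preparation of whichever recipe gives the cleanest fast band.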